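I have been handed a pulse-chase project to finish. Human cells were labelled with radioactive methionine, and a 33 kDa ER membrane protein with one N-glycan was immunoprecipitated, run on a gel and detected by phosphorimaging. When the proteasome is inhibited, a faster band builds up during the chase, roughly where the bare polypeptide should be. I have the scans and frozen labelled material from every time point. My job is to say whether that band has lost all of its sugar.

My first thought is to run it beside a PNGase F digest and look for a match. But a match only excludes a leftover sugar if this gel would have shown one. I could assume that 203 Da, about 0.6% of the mass, is always invisible, yet that would be a mistake too. Migration also reflects shape, charge and bound SDS, and one GlcNAc can visibly slow a membrane protein this small. The separation happens in the gel, so this holds for a phosphorimage as it does for a Western.

I therefore need a one-sugar standard and a no-sugar standard.

1. I will use the earliest time point, when the glycan should be high-mannose, and divide it into three. One part stays untreated, one gets Endo H to leave a single GlcNAc, and one gets PNGase F to remove everything.
2. If boiling aggregates the protein, I will denature it in 1% SDS at room temperature. Nonionic detergent must go in before PNGase F, which SDS inhibits, and both digests must go to completion.
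3. I will load untreated, Endo H, PNGase F and late chase in that order, balancing counts to get thin, equally dark bands.
4. I will look for a clear drop with Endo H and a slight further drop with PNGase F, then repeat the run. Everything rests on that second gap. Without it, my gel cannot answer the question.
5. If the gap holds, a chase band level with PNGase F supports complete removal, while one slightly higher suggests remaining sugar.
6. I will also treat the chase sample with PNGase F. A drop in the fast band would confirm residual N-glycan. No movement would settle nothing, especially as a lone GlcNAc resists this enzyme.

I cannot count on the gap, since the evidence for it is qualitative and limited to one protein. PNGase F also turns the glycosylated asparagine into aspartate, which may affect migration. Naming any remaining sugar would take mass spectrometry or NMR on unlabelled material.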